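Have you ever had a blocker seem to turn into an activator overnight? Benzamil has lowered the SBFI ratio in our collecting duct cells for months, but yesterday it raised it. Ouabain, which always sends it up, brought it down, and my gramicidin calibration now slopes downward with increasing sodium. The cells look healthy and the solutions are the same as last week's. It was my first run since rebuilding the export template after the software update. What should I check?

The likeliest explanation is that your new template has swapped the two wavelengths, giving you 380/340 instead of 340/380. Benzamil, ouabain and the calibration all reversed together, and gramicidin sets sodium independently of the cells' own transport, so this points strongly to the data handling.

Open yesterday's original acquisition file and pick one low and one high sodium calibration point. Identify the channels from their recorded excitation wavelengths, subtract background and divide 340 by 380 by hand. If that ratio rises with sodium, the experiment worked and the fault is in the export. Look for a reversed formula or a changed column order. As another quick check, the reciprocal of yesterday's resting ratio should be close to your usual value.

If the hand calculation still slopes downward, the update may have changed the acquisition order or the wavelength assignments, leaving the labels wrong. Compare the method and raw traces with last week's. In cells, rising sodium usually lowers SBFI fluorescence at 380 nm while the 340 nm signal changes much less, so the channel that clearly falls during calibration is probably the true 380. If that is ambiguous, verify the filter positions or monochromator settings and run a fresh low and high sodium calibration.

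Yesterday's data should be fully recoverable. Export them again with the correct assignments, make sure each background value is paired with its own channel, and redo the baseline normalisation and calibration fit. Simply changing the sign of the percentage responses will give the wrong sizes.

Before the next run, put an old raw file through the corrected template and confirm that it reproduces your earlier result. Keep that file as a test for future updates.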